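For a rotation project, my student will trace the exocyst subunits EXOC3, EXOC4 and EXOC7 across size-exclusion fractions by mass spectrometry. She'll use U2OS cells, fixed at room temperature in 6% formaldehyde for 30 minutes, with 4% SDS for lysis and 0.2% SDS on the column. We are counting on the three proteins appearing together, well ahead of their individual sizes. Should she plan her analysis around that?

She should. Predicting elution from assembled size goes wrong when a complex doesn't come through fixation and SDS intact, as happens with the small mitoribosomal subunit and most of respiratory Complex I in U2OS cells. She is following the exocyst, which does remain assembled with exactly this cell line and treatment.

Have her run the column as planned, reverse the crosslinks in the collected fractions, and quantify the three subunits in each. She should then overlay their traces and assign the shared early peak to the exocyst.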